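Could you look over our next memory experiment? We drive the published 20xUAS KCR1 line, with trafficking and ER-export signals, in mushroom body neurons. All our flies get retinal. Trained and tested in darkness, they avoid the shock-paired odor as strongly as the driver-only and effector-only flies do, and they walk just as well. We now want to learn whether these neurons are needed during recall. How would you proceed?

A light effect is measured from unlit performance, so it reflects the neurons' contribution fairly only if that performance is normal. Heavy expression with those signals can spoil it, as can happen with Aion at 20xUAS. Your flies, however, already match both genetic controls in darkness, and validated 20xUAS lines are the right starting point for KCR1.

Go ahead with your cross. Train all three genotypes in darkness, then test separate groups with and without activating light. Ask whether light lowers memory scores more in the experimental flies than in either control.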